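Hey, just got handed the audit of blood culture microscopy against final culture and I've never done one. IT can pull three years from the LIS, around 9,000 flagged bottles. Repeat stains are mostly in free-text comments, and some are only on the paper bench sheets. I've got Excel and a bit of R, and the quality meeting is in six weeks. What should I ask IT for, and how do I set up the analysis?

Ask IT for one row per bottle and organism, and check a one-month sample before the full pull. Request:

- Coded patient ID, accession, bottle ID and type, and ward.
- Collection, flag and report times.
- Every Gram result, including amended versions, and all comments.
- Final culture results, including no growth.

In R, collapse to one row per bottle, map organisms to expected Gram categories and cross-tabulate against the first smear. Report agreement, wrong Gram reactions, missed mixtures and blank smears that grew, with confidence intervals. Agree those definitions with your lead first.

For each organism group, count those seen first time, seen only on restaining and missed by both. Good overall agreement can hide a group, such as yeasts, that escapes both stains.

Find repeat stains by keyword, and pull paper sheets for discrepancies and restained bottles that grew, since rereads can replace the first result. Add about 100 random bottles to estimate what the LIS misses. Aim for data by week two and review by week four, leaving time to write.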